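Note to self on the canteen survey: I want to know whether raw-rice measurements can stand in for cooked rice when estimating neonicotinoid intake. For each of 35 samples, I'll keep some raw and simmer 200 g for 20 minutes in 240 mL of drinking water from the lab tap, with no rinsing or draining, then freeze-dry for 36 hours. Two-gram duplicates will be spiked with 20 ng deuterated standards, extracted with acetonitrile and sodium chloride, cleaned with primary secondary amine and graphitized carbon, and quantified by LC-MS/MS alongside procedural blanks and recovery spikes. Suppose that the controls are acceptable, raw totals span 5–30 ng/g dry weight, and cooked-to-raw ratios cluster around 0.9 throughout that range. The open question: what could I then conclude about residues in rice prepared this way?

Our instrument counts parent neonicotinoids whatever their source, so could tap water be replacing residues lost in cooking? At a rough 10–100 ng/L, 240 mL adds 2–24 ng to about 175 g of dry rice, or roughly 0.01–0.14 ng/g. That is at most 3% of our lowest total. If cooking destroyed everything, we would need over 3,000 ng/L to mimic even that sample, and cooked concentrations would be similar across samples. A steady ratio across a sixfold range argues against any important fixed addition.

Could cooking change the analytical response instead? Deuterated standards correct cleanup losses and ion suppression, and comparing both on a dry-weight basis removes dilution by water. Gelatinized starch might trap a little residue, so we shouldn't insist that the missing tenth was degraded.

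We can conclude that about 90% of the measured total survives this preparation, as is reasonable for fairly heat-stable, nonvolatile compounds with no water discarded. Raw rice is a good stand-in over 5–30 ng/g, overestimating intake by about 11% unless we multiply by 0.9, with consumption also expressed as dry weight. That applies to rice cooked without rinsing or draining.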